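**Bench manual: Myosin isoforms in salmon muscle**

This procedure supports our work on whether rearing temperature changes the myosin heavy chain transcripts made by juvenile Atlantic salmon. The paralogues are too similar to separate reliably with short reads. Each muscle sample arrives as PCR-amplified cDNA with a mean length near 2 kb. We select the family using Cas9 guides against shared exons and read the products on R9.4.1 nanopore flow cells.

1. **Estimate the background.** Picomoles of ends ≈ 3 × micrograms ÷ mean kilobases. Our 2 µg input contains about 3 pmol, fifteen times as much as 30 kb genomic DNA would.

2. **Block the 3′ hydroxyls.** Combine 2 µg cDNA, 20 U terminal transferase, 0.1 mM ddGTP and 0.25 mM CoCl₂ in 50 µL of transferase buffer. Hold at 37 °C for two hours, then at 75 °C for 20 minutes, and purify on beads. This is the decisive step. Ends treated only with phosphatase can apparently join the adapter's phosphorylated strand while the motor-bearing strand stays unattached. Such adapters survive washing and can fill more than half the available pores without delivering an insert.

3. **Remove 5′ phosphates.** Use heat-labile phosphatase for 30 minutes at 37 °C, followed by five minutes at 80 °C. Both strands at each old end are now closed to ligation.

4. **Open the targets.** Add 10 pmol of Cas9-guide complex for 15 minutes at 37 °C to create ligatable ends in myosin cDNA.

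5. **Release the cut ends.** Apply thermolabile protease for 10 minutes at 56 °C and inactivate for 15 minutes at 70 °C, adjusting for the enzyme stocked. Cas9 otherwise clings to one end, so most reads come from the PAM side. Expect this step alone to improve output about fourfold.

6. **Finish the library.** Add dA tails so adapters can pair, ligate, and clear free adapter with 0.4× beads and Short Fragment Buffer.

7. **Review 30 minutes of pore activity.** Substantial adapter signal points back to step 2. Largely vacant pores point to insufficient adapted target.

8. **Examine the alignments.** Reads should leave every cut site in both directions. To measure artificial joins, include foreign DNA bearing a guide site in the input and count the fraction of its reads fused to salmon cDNA.

Evidence is confined to abundant human repeats on R9.4.1, so pilot one sample first. Small panels may give much poorer yield and on-target rates, and newer chemistries are untested.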